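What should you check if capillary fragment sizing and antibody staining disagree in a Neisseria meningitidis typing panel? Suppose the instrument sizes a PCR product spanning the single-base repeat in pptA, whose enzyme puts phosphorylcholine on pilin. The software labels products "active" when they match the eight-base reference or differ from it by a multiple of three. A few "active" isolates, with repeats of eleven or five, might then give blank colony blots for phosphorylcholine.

Correct the software's rule first. It tests only the reading frame, and meningococcal PptA with an eleven-base repeat adds no detectable phosphorylcholine despite being in frame. Those blanks are expected, and the software is overcounting active isolates. Reassign eleven to OFF, and keep the frameshifted lengths seven, nine and ten OFF.

The effect of five bases is an open question, and a blank colony blot cannot answer it, because sugars on meningococcal pilin can weaken that signal. Relabel five as unresolved and test it.

1. Culture a few independent five-base isolates with active and frameshifted controls.
2. Sequence the repeat in those cultures, as growth can change its length.
3. Blot denatured protein for phosphorylcholine, which removes the interference from sugars.
4. Verify that pilin is present, since it switches off independently.

Provided the controls behave, set five to ON if the modification always appears. If it never appears despite pilin, mark those isolates OFF without assuming length is responsible. If results vary, keep five unresolved and examine the other pathway genes.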